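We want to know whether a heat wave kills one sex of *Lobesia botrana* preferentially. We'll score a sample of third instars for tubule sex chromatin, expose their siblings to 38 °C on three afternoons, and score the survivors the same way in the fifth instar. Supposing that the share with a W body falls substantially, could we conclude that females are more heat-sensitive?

Your two measurements differ in age as well as treatment. Whenever the detectability of a label changes as its bearers develop, losing sight of the label looks just like losing the bearers.

The W body is your label for females, so living females whose bodies have faded would be counted as surviving males. You could see that fall without a single death. In this species the body is plain in third instars, tiny or absent in the highly polyploid nuclei of fifth instars, and fragmented in adults. A well-stained negative survivor may be of either sex, and the decline would not demonstrate female sensitivity. Nor is there a standard correction to subtract.

Sex the survivors by dissecting for testes or ovaries. Rear an unheated group of siblings alongside them, sex it by the gonads at the same stage, and record deaths in both groups. You can keep chromatin for the third-instar baseline, with independently sexed controls. The evidence you need is extra mortality under heat, together with a lower proportion of larvae with ovaries than in the unheated group.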